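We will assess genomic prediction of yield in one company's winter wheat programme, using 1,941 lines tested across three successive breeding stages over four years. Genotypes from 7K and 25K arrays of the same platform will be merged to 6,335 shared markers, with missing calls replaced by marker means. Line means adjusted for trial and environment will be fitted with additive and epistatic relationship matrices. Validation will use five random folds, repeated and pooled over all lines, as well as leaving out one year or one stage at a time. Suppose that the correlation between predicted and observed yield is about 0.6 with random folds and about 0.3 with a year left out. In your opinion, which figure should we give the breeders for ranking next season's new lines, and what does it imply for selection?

Random folds put siblings and trial-mates in both training and validation sets, and pooling can reward merely distinguishing years or stages. Such genetic grouping could contribute to the 0.6. It is much less of a concern for a correlation calculated within a held-out year, which also resembles the breeders' real task of ranking new material in an unseen season.

Give them about 0.3, as an approximate expectation that will vary between years. At equal selection intensity and variance, this implies about half the gain that 0.6 would suggest. That is useful for discarding the poorest candidates and prioritising plots, but final selections still need yield trials.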